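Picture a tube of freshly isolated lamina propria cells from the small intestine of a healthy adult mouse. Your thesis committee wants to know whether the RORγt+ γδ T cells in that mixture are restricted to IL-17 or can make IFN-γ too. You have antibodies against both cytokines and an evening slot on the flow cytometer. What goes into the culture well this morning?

IL-23 goes in first. With only PMA/ionomycin, or only anti-CD3, these cells make almost no IFN-γ, and you would give your committee the wrong answer. Let them see IL-23 before PMA/ionomycin, and they make it. Some of you were going to say IL-12, but at 20 ng/ml it reveals fewer producers than IL-23 does at 40. So start with three hours in 40 ng/ml IL-23. Then add 50 ng/ml PMA, 750 ng/ml ionomycin and monensin, wait another three and a half hours, and stain for both cytokines.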